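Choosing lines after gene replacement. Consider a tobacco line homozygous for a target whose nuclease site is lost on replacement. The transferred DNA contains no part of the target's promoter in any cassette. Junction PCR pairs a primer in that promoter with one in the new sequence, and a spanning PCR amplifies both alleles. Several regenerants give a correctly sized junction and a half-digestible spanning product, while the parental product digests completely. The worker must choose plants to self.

Advance the half-digestible, junction-positive plants as candidate heterozygotes. This pattern deserves less trust when the donor carries the target's promoter, because donor copies can then recombine, create the junction and integrate elsewhere. In that case, fully resistant plants with any junction take priority. Here the transferred DNA lacks the promoter and cannot build the junction by itself, so the ordinary reading is reasonable. Self each candidate, genotype about twelve offspring for replacement homozygotes, and verify both ends. These routine checks also address chimerism and ectopic targeting.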